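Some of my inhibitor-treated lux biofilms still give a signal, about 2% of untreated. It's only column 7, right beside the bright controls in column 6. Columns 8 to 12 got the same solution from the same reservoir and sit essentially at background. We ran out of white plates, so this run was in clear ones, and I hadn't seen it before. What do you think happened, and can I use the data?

This is almost certainly light from column 6 leaking into the column 7 readings. Clear plastic carries light between wells, and 2% is a plausible amount beside a bright neighbour. Columns 8 to 12 show that the inhibitor solution worked, and the problem arrived with the change of plate.

Yes, you can use the data. Exclude all of column 7 on the basis of its position, use columns 8 to 12 as your treated wells, and note the exclusion and the reason. I wouldn't try subtracting the crosstalk when you have five clean columns. Express the results relative to untreated wells on the same plate, since raw counts will be lower than in your white plate runs. The controls also add a little light to each other, but too little to change your conclusion.

If you want confirmation, any one of these will do, quickest first:

1. Look at the readings you already have. Any blank wells beside the controls should show a similar signal, and column 7 should track column 6 row by row if the controls vary enough.
2. If the plate is still glowing, kill or remove the biofilms in column 6 and read it again. Crosstalk will disappear immediately. Removing only the liquid won't be enough, because the attached cells still emit.
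3. Put bright culture in one column of a spare clear plate, with sterile medium in the rest, and use the same reader settings. About 2% in the adjacent wells reproduces your result.

Only if column 7 keeps glowing once column 6 is dark would I suspect carryover during pipetting or washing, and you would exclude it in that case too.

For the next run, go back to solid white plates, or use black ones if you have signal to spare. If you're stuck with clear, leave two columns of medium between bright and dim samples, and keep your background wells far from the controls.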